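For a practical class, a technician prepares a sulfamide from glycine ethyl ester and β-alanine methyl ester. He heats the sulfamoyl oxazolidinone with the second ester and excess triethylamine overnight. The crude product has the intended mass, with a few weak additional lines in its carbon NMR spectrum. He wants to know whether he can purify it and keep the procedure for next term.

When can these conditions produce diastereomers?

They can do so when the partners have stereocentres bearing acidic hydrogens, which hot base probably removes and returns to either face.

Could that explain his additional lines?

It could not, because glycine and β-alanine have no stereocentres. He should compare the lines with those of the starting materials and released oxazolidinone, and look for symmetrical byproducts by LC-MS.

How should he proceed?

He should wash and chromatograph as usual, then repeat the spectrum. If purity and yield are adequate, the heated procedure can stay.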